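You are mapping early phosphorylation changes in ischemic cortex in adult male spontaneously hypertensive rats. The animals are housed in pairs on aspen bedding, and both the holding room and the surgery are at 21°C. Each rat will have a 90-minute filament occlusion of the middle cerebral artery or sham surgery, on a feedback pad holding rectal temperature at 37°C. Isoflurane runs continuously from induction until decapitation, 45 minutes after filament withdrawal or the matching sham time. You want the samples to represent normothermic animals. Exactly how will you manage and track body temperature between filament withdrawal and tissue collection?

The occluded and sham rats share a strain, housing, a 21°C room and an unbroken anesthetic, so I need to find where their temperatures could still diverge, or drift together. Filament withdrawal feels like the end of surgery, but these animals never wake or return to a cage. Bedding and huddling therefore have no bearing on the last 45 minutes. Isoflurane will still be suppressing thermoregulation, and an unheated rat would cool. That would shift kinase and phosphatase activity in both groups, and the sham comparison would not expose it.

Could the occluded rats run hot instead? A filament can compromise hypothalamic blood supply and cause fever, but that mainly matters in animals recovering from anesthesia. Here heat production stays depressed, the room is cool, and the controller reduces its output as temperature rises. I see no reason to add active cooling, and the rectal record would reveal any overshoot.

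Rectal temperature is also only a proxy for cortical temperature. Ischemic cortex can cool while its blood supply is reduced, but I am sampling after 45 minutes of reperfusion, with no cranial exposure described. Returning blood at core temperature should narrow that gap. A brain probe would injure the tissue whose signaling I want to measure, which is a poor trade.

That leaves the handover to collection. Phosphorylation changes within minutes, so parking a rat on the bench while I arrange instruments could undo the control I have maintained. The existing setup covers this as long as it runs to the end.

I will keep every rat, including shams, on the feedback pad at 37°C with the rectal probe in place until the moment of decapitation. I will log temperature at withdrawal or sham time, every five minutes thereafter and immediately before decapitation, aiming for 36.5 to 37.5°C. I am confident this is sufficient for normothermic samples.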